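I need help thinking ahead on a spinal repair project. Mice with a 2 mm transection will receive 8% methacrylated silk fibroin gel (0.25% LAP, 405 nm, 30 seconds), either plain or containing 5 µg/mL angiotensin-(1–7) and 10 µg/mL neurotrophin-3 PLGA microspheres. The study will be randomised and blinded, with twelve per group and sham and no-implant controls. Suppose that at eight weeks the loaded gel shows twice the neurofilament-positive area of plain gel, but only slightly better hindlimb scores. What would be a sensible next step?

Let's put the two results side by side: we have twice the neurofilament area and only a little more movement. Before explaining that gap, we should ask whether the cargo simply made a physically different gel. The silk is at 80 mg/mL, while the stated additives total 15 µg/mL, about five thousand times less. Even if the 10 µg/mL refers to neurotrophin alone and the PLGA weighs a hundred times more, we have only about 0.1% particles. Doubling ingrowth through mechanics would probably take a substantial change in stiffness, swelling or porosity, which is unlikely at that loading with identical curing. Plain gel is a reasonable comparator.

Now, what does neurofilament tell us? It marks axons, but says nothing about where they came from or whether they connect. Local neurons and sensory fibres can grow into an implant, and neurotrophin-3 can attract axons that then stay near its source. Twice a small amount of ingrowth may still mean very few fibres crossing 2 mm and entering the far stump. That concern is large enough to explain the whole gap. Meanwhile, the lumbar cord can generate some hindlimb movement by itself, so a slight score gain need not reflect reconnection.

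We would therefore read this as improved axon growth with functional bridging still unproven, and next test whether those axons cross and connect. We can start with the existing tissue, mapping fibres through the rostral, central and caudal graft and staining for serotonergic axons below the lesion, along with myelin and synaptic markers. In a follow-up cohort, we would trace descending and propriospinal axons and record motor evoked potentials, using retransection to check that any gain depends on the bridge. If axons stall in the gel, we work on drawing them out caudally. If they cross and conduct, we add rehabilitation and longer follow-up.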